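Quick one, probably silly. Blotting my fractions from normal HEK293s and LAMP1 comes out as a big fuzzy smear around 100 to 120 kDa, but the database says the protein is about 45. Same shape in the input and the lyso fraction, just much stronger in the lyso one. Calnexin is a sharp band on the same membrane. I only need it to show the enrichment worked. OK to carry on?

Yes, carry on. That's exactly what LAMP1 should look like. The database gives the mass of the bare polypeptide, but the mature protein carries so many N- and O-linked glycans that sugar makes up more than half its mass. The chains vary from one molecule to the next, so it runs as a broad smear at around 100 to 120 kDa. Calnexin lacks that sugar coat, and its sharp band shows that your gel and transfer are fine. Seeing the same shape in both lanes, only stronger in the lysosome fraction, is the result you want, and there's no need to deglycosylate anything.

If you'd like a number for the enrichment, draw the same size box around the whole smear in each lane, subtract the local background and use an exposure where the lysosome lane isn't saturated. Note how you loaded the gel, since equal protein gives you fold enrichment, whereas known percentages of each fraction give you recovery.

Your calnexin signal is useful here too. It should be much weaker relative to LAMP1 in the lysosome fraction than in the input, which shows that you enriched lysosomes over ER. A little carryover is normal. For a figure, show the full smear with the size markers and simply label it LAMP1.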